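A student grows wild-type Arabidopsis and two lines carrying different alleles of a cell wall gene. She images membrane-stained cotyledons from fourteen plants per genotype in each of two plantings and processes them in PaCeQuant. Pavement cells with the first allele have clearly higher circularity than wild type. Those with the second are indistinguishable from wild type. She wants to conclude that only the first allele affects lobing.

**Question 1. Why might her analysis reveal one allele's effect and conceal the other's?**

Smooth cells tend to segment readily, whereas large cells with elaborate lobes can be split or omitted. Reduced lobing therefore stays visible while increased lobing may be filtered out. Any statistical test on that output shares the problem.

**Question 2. What should she do next?**

She should count segmentation failures on overlays and, most importantly, select cells without the program. Unaware of genotype, she should outline in ImageJ every whole, in-focus cell meeting a diagonal across each field, collecting around 60 to 100 per genotype per planting. She then measures area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Because diagonals favor large cells, she should compare found and missed cells within this sample.

**Question 3. How does she reach a conclusion?**

She estimates each allele's effect by both methods, with the plant as the unit. Her own outlines take priority if detection varies with shape or the estimates diverge. Calling the second allele normal requires their confidence interval to exclude a meaningful effect. Support for this bias is thin, so the original overlap justifies checking but does not demonstrate extra lobing.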